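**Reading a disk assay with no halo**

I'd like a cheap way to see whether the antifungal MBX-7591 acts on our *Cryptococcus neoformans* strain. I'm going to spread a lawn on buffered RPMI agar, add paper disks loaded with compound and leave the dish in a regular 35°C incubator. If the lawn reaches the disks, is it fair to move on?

**Best answer**

Check the atmosphere first. In broth, MBX-7591 stops *C. neoformans* growing under 5% CO2 and does little in air. I can't vouch for agar, but the same dependence would hide your halo.

Spread two dishes from one suspension, add solvent-only disks as controls, and incubate one in air and one in 5% CO2. Report both zone diameters. If neither has a zone, run broth dilutions in both atmospheres, since poor diffusion can also prevent halos. Keep the compound if either atmosphere gives useful inhibition, and move on if both broth plates are negative.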